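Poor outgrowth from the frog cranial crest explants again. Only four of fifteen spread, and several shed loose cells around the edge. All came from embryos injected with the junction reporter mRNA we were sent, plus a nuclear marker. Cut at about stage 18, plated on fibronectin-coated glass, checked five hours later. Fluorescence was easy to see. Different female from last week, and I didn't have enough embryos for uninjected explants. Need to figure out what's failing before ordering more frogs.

My best bet is too much junction reporter. Excess cadherin or catenin can hold crest together, while truncated versions can act as dominant negatives and make cells shed. Easily visible fluorescence fits that, but doesn't prove it. Ask the sender exactly what the construct encodes and what dose they use, and recheck your RNA concentration and integrity.

Next comes the substrate, since fibronectin coats glass less reliably than plastic. Use a fresh aliquot at 50 to 100 µg/mL for an hour at 37°C, block with 0.1% BSA, and don't let it dry. Healthy crest should attach within about half an hour and be spreading well by five hours.

The other candidates are a poor clutch or damage during dissection. Check any remaining siblings for normal development. Cut slightly earlier, at stages 16 to 17, avoid carrying over mesoderm, and keep explants away from the air surface. Culture in fresh Danilchik's medium at about 18°C, checking the recipe because low calcium causes shedding, and leave dishes still for 30 minutes after plating.

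One small experiment should separate these. From a single clutch, prepare uninjected, nuclear marker only, current reporter dose and quarter-dose groups, with about five explants each on the same coated glass. Put a few extra uninjected explants on fibronectin-coated plastic. If embryos are scarce, inject one cell at the two-cell stage and use the nonfluorescent side as your control.

If only reporter explants fail, use the lowest dose you can image, or switch reporters if that still disrupts spreading. If the nuclear marker group fails too, reduce that RNA and check its purity and your injection volume. Uninjected explants spreading only on plastic implicate the glass coating. If everything fails, remake the medium and try another female, especially if intact siblings look poor. I'd hold off ordering frogs until then.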